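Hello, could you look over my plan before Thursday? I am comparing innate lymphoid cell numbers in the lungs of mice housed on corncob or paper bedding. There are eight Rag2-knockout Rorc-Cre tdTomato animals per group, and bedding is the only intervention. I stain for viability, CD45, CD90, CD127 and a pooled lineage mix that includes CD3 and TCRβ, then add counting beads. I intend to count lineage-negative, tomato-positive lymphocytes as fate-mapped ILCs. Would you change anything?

Your panel will do the job. The concern with Rorc fate mapping arises when the animals have T cells. αβ T cells are labelled as well, and those with little surface CD3 and receptor can dominate a supposed ILC gate. In such mice I would have you add CD5 and discard the positive cells. Yours lack Rag2 and cannot produce mature T cells, so that source of error is absent and the extra exclusion is unnecessary.

Go ahead as follows.

1. Digest the same lobes from every mouse under identical conditions, processing both bedding groups together.
2. Gate live, single, CD45-positive, lineage-negative, tomato-positive lymphocytes, and confirm their CD90 and CD127 staining as usual.
3. Calculate cells per tube as gated events × beads added ÷ bead events, then scale for the share of the digest you stained.
4. Compare the groups using those counts, allowing for shared cages in the analysis.

Calling the population fate-mapped ILCs is appropriate. Tomato records past as well as present RORγt expression, so a claim about current ILC3s would need RORγt staining.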